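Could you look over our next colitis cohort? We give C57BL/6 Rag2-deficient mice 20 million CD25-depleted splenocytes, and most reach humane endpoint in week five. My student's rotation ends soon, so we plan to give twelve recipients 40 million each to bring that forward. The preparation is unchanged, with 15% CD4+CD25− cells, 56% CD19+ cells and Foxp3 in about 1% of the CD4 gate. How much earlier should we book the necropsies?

Time to endpoint in this model reflects both the expansion of effector cells and the rebuilding of regulatory T cells after injection. Rebuilding depends on absolute numbers, so identical proportions can give opposite outcomes. Your change raises conventional CD4 cells from 3 million to 6 million. Together with your B cells, well above the 10 million that suffice, and your residual CD25−Foxp3+ cells, that can keep recipients healthy for months.

1. Keep the main cohort at 20 million, checking that viable count times CD4+CD25− fraction stays near 3 million.
2. If you want more T cells, purify CD4 cells or deplete B cells. Purified CD4 cells still cause disease at 6–10 million.
3. Try 40 million only as a pilot beside your usual dose. The threshold is poorly mapped and may move with microbiota or depletion efficiency.
4. Measure Foxp3 among blood CD4 cells on days 14 and 28. Higher frequencies suggest protection but do not prove it.
5. Book histology for about day 28 regardless of weight, because high-dose mice may never reach endpoint.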